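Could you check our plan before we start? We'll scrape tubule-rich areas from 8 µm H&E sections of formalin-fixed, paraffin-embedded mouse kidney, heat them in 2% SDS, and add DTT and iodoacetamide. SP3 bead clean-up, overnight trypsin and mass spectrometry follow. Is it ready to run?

I'd change the order. You're doing chemistry in a crude extract, and whatever travels with a sample can suppress a reaction. DNA from cat faeces, for instance, carries PCR inhibitors that hide parasites, and washing the faeces first reduces the problem.

Your passenger is the stain. In human brain, reducing and alkylating H&E lysate can cost up to 80% of the peptides, probably because of eosin. I suspect kidney would suffer too, leaving small scrapes with too little to inject.

Bind the proteins to the beads first with 2.5 volumes of acetonitrile. Wash twice with 70% ethanol and once with acetonitrile, resuspend, and only then use 10 mM DTT, 20 mM iodoacetamide and trypsin. Try both orders on matched spare sections. With clean-up first, stained yield should approach unstained.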